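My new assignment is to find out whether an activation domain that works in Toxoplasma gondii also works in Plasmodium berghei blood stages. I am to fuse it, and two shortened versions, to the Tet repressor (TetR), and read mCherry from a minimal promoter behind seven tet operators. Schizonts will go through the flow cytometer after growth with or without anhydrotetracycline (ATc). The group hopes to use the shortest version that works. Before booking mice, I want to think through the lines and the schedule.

The first thing on my cloning list is a fourth construct, TetR with no domain. In P. berghei blood stages, TetR alone can give about as much signal as a fusion that ATc shuts off, even a fusion that works in Toxoplasma. Since the drug releases the whole protein from the operators, all three versions could switch off nicely without the domain adding anything. I could end up choosing the shortest just because it still contains TetR.

The control has to match. I will integrate all four as single-copy cassettes at p230p, with eef1αa driving the TetR proteins and the same seven operators, minimal calmodulin promoter and mCherry. Then I will clone by limiting dilution. I also need wild type, a no-operator reporter and a constitutive reporter. The no-operator line cannot replace TetR alone, because the baseline I am concerned with is not operator-independent leak.

For each line, one group of infected mice gets 0.2 mg/ml ATc in light-protected 5% sucrose water for 36 hours, and another stays untreated. Parasites from treated mice go into culture with 1 μg/ml ATc, and the others without, for 14 to 24 hours. I will purify schizonts on Nycodenz, stain with Hoechst 33342 for 15 minutes, collect 10,000 events, and gate schizonts on Hoechst. I need three independent experiments.

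The deciding comparison is each untreated fusion's mean mCherry fluorescence against untreated TetR alone. The treated samples tell me only whether the switch closes. If a version merely matches the control, I will write "unproven" and not "inactive", because output also depends on abundance and that fusion could be scarcer.

So I will book mice for four TetR lines plus the three other controls, and recommend the shortest version that significantly exceeds TetR alone.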